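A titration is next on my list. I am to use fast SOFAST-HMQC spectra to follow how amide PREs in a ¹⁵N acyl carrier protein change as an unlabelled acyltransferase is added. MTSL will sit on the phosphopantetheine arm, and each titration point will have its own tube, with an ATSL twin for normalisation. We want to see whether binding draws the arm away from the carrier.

Those twins could mislead me. ATSL on mACP9's arm splits several amide peaks, the strongest PRE sites included, while the mass looks normal. My own hunch is that the arm parks in two long-lived positions. Ascorbate-reduced MTSL gives that protein single, holo-like peaks, so it is the better bet for mine. After finishing each tube's paramagnetic spectra, I'll add fivefold ascorbic acid, wait two hours at 25 °C, and verify pH and full recovery. Each tube will be its own reference if it shows unsplit, full-strength peaks close to those of a matching probe-free mixture.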